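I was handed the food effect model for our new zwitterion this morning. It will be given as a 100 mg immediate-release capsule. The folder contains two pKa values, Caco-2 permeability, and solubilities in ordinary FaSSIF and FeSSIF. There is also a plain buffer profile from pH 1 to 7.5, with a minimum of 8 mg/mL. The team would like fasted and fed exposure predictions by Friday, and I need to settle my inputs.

Do I need more bench work? I would if this were a greasy zwitterion relying on micelles to dissolve. Oleic acid can then lower fasted solubility, so I would fit separate partition coefficients from media with and without oleic acid and cholesterol.

But at 8 mg/mL, 250 mL of buffer holds 2,000 mg, which is twenty doses. Fasted absorption is not solubility-limited, and changing the micelles will not leave drug undissolved. I will use the ordinary FaSSIF and FeSSIF values and simulate both states as usual.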